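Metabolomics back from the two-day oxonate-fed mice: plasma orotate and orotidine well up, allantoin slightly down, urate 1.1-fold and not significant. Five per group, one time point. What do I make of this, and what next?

It looks as though oxonate reached the mice but inhibited uricase too weakly, or too briefly, to raise urate when you sampled. Oxonate also inhibits orotate phosphoribosyltransferase in pyrimidine synthesis, which explains the orotate. Oral oxonate concentrates in the gut wall, so that signal doesn't prove adequate liver exposure. The small allantoin fall fits partial uricase inhibition, and five per group could miss a modest urate rise, though probably not a doubling.

Timing is the first thing I'd check. Mice eat mostly at night and oxonate wears off within hours, so a daytime bleed, especially after fasting, can miss the rise. Next is insufficient intake, since mice often eat less of a new diet for a few days, which food and body weights will reveal. Finally, CO2 killing or delayed separation generates urate and can mask a difference. Control values above about 100 µM, or high hypoxanthine and xanthine, would suggest this.

The orotidine deserves a separate look. It points to inhibition of the next enzyme, OMP decarboxylase, which an oxonate metabolite might cause but which is also the classic effect of allopurinol. Confirm the peak against a standard and search your data for oxypurinol to exclude a mix-up.

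Then run a small time course with a quantitative urate assay before paying for more metabolomics. Feed five or six mice 2% oxonate alongside matched controls, and take small unfasted samples at the end of the dark phase and in the afternoon, on days two and seven. Chill and spin immediately. Measure allantoin too, since the ratio of urate to allantoin reflects uricase inhibition better than either alone.

If urate is high only at dawn, change your sampling time. If it stays flat, add 3% uric acid to the diet, or use 250 to 300 mg/kg oxonate intraperitoneally and sample at one to two hours. Another option is to gavage oxonate with the urate precursor inosine, each at 1.5 g/kg twice daily, since one to three days of oxonate gavage alone can leave urate near baseline at four hours in ICR mice. Oral results vary between labs, so pilot each alone alongside the combination. For now, don't attribute other changes in this dataset to urate, as they may be direct effects of oxonate.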